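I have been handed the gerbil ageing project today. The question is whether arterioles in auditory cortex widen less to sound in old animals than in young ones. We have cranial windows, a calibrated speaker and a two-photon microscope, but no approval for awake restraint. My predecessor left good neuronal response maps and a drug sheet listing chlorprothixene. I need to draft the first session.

Those maps tell me nothing about the vessels. In mice, chlorprothixene can all but erase evoked dilation while sparing wide-field neuronal signals, so both ages could look equally flat. I will omit it and try about 1% isoflurane, checking anaesthetic depth. That should leave dilation intact or larger, though later, so I will record long enough to catch it. Above about 1.5%, responses reportedly shrink. Findings vary by lab and gerbils may differ, so I will first check that young animals dilate well beyond their fluctuations in silence.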